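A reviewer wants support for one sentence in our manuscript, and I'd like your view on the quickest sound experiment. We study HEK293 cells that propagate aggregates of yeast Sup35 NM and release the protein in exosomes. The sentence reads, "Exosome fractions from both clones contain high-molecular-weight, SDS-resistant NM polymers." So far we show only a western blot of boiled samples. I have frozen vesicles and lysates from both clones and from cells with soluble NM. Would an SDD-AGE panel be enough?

It would, because your sentence claims exactly what SDD-AGE detects. Trouble begins when similar smears are taken to mean that two exosome preparations have the same overall assembly sizes. Small oligomers can differ unnoticed, and comparing them requires gentle glutaraldehyde treatment before lysis. You claim only that large SDS-resistant polymers are present, so proceed with the ordinary panel.

1. Use your western blot to choose volumes containing equal NM.
2. Lyse the vesicles in sample buffer at a final 2% SDS, leaving them at room temperature for ten minutes.
3. Include aggregate-bearing lysate as the positive control, vesicles with soluble NM as the negative control, and boiled duplicates to show polymer disassembly.
4. Separate slowly on a cool 1.5% agarose gel containing 0.1% SDS, transfer to nitrocellulose, and detect NM.
5. Confirm a vesicle marker such as Alix on a conventional blot.

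Look for a slowly migrating smear from both clones that is missing from the negative control. If it recurs in an independent harvest, your sentence can stand as written.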